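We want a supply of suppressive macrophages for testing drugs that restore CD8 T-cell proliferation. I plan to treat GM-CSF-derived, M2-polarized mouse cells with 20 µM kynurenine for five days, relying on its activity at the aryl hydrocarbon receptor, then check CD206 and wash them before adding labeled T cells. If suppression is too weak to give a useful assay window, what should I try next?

Your schedule treats a metabolic intermediate as a ready-made stimulus. If cells must first convert such a compound into the real signal, their metabolism sets the pace, and stopping early makes a workable treatment look feeble.

Your macrophages have that job to do with kynurenine, and five days is probably too short. You could discard a usable method, or try stronger aryl hydrocarbon receptor agonists and build the drug assay around a different pathway.

Kynurenine takes about nine to ten days to raise CD206 in these cells, and the likely active molecule is the quinolinate they produce. The working model has it stimulating NMDA receptors, which leads to loss of Foxo1 and releases PPARγ.

So try 20 µM quinolinate directly, beside equimolar kynurenine and vehicle, and harvest on days six and nine. Expect earlier and stronger suppression with quinolinate. Begin near five T cells per macrophage, adjusting until control macrophages barely suppress. Before describing your assay by any receptor, repeat the three treatments with UPF648, a kynurenine 3-monooxygenase inhibitor, and verify that quinolinate production drops. If kynurenine stops working while quinolinate still raises CD206 and suppression, use quinolinate to prepare your batches.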